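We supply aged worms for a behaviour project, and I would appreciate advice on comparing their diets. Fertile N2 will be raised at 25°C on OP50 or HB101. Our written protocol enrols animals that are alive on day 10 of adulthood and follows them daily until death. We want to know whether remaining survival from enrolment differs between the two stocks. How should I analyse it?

Use an ordinary logrank test. These foods do cause trouble when the question covers the whole of adult life. HB101 then gains about 15% in mean lifespan, largely through fewer deaths before day 10, and logrank can lose that signal among later deaths. That is when you would prespecify the generalized Wilcoxon test.

Your clock starts on day 10, so those earlier deaths fall outside your question. You have no particular reason to give extra weight to the first deaths after enrolment.

Set enrolment as time zero, maintain both stocks in parallel, and censor missing worms at their last sighting. Start with spare animals, especially on OP50, so that enough reach the enrolment age. Draw Kaplan-Meier curves and estimate the difference in mean remaining life with a 95% confidence interval, using that interval to judge whether any gap matters for your supply. Repeat with an independent batch.

Describe the result as survival among worms that reached day 10, and enter logrank in the protocol as your primary test.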